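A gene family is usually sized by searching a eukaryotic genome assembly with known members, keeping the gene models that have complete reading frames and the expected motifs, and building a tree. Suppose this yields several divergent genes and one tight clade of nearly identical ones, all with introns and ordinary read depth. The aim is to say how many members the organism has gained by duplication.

Annotation records every occurrence of a gene, whatever carries it. If a large integrated DNA virus occurs N times and carries k host-like family members, then H host genes appear as roughly H + kN. Introns, motifs and depth can look normal in both groups.

So first align the clade's flanks, extend their consensus to the repeated unit's ends, and search it for viral polymerase, capsid and envelope genes. Estimate N as total nonoverlapping matched assembly length divided by unit length, and compare kN with the clade's size. Report members confirmed inside a viral unit separately, and assess only the rest for duplication.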